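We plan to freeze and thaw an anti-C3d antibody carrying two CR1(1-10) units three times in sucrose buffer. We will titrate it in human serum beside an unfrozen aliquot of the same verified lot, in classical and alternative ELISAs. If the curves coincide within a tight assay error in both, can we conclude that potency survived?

Best answer: Linked binding units can outperform their count when neighboring targets let both attach. For this kind of fusion, alternative-pathway potency can be 6 to 12 times the monomer's, probably through paired binding to C3b, while classical potency only doubles. That misleads anyone who predicts the fusion's activity by counting monomers.

Your benchmark, however, is the fusion itself. Whatever it gains from pairing is already in the unfrozen curve, and losing that gain would separate the alternative-pathway curves.

So yes, read the comparison as usual. Divide the unfrozen IC50 by the thawed IC50 in each assay, and report ratios near one as potency retained through three cycles, within your assay's precision.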